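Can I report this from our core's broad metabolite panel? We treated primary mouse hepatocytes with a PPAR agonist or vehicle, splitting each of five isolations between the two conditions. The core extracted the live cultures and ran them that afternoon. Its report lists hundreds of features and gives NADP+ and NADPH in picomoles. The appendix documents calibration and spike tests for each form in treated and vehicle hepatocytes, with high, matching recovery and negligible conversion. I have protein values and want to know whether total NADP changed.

The appendix shows that both cofactors were tested in your cell type under both conditions, and that makes these numbers usable as they stand.

A broad panel becomes unreliable for this question when it relies on generic extraction and storage. NADP+ and NADPH can break down or turn into one another, and a treatment can alter those losses or the ion suppression enough to reverse the apparent change. Such data call for a look at related metabolites and a dedicated assay on new cultures. Your core has already shown that its procedure recovers each form equally well from both groups, so you have no need for more hepatocytes.

For each culture, add the picomoles of NADP+ and NADPH and divide by protein. Because each isolation supplied both conditions, calculate the log of the treated-to-vehicle ratio within each isolation. Take the mean and its 95% t interval, then exponentiate to get the fold change and its limits. Plot the pairs, show the two forms alongside the total, and cite the appendix in your methods.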